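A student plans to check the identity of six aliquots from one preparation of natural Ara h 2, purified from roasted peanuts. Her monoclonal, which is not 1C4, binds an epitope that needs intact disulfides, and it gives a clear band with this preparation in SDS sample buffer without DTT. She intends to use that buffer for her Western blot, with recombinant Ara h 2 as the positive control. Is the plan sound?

**1. When can a recombinant control give false reassurance on an Ara h 2 blot?**

It does so with monoclonal 1C4 under non-reducing conditions. That antibody detects tagged recombinant Ara h 2 but misses the natural protein purified from roasted peanuts, so the control looks fine while authentic material appears absent. Anyone using that pairing should reduce the sample with DTT before running the gel.

**2. Which fact settles the choice for this student?**

Her antibody already gives a clear band with this very preparation when it is not reduced. She therefore has direct evidence that the natural protein is detectable under her conditions. The recombinant lane only has to show that the reagents work on the day.

**3. Should she add DTT anyway, as a precaution?**

No. Her monoclonal needs intact disulfides, so reduction would destroy its epitope and remove the band she wants to see. She should run the six aliquots and the control without DTT, as planned, and read the blot in the usual way.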